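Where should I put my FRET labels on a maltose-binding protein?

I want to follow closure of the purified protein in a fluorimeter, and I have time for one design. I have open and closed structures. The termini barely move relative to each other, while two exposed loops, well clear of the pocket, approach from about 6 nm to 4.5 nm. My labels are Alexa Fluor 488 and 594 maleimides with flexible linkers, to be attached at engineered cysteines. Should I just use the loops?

Yes, use the loops. Choosing sites by displacement can mislead when you insert two whole fluorescent proteins, which may disturb folding or closure. In that case, even adjacent termini are a good first choice, probably because tethered fluorescent proteins can report rotation. Your labels, however, are small dyes on flexible linkers. They add little bulk and usually rotate freely enough for distance to dominate. Your separations straddle this pair's Förster radius, R0, so E = 1/[1 + (r/R0)^6] predicts a clear rise on closure. Label the cysteines, confirm binding, and titrate maltose.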